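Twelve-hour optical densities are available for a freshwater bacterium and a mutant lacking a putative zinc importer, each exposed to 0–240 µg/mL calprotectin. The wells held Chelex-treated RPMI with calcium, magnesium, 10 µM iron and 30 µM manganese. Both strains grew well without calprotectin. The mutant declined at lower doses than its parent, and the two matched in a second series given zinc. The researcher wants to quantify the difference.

Growth follows the most limiting nutrient. Calprotectin binds zinc and manganese, so when it exhausts manganese, both strains stall and zinc-uptake differences shrink.

Each 24 kDa heterodimer holds one manganese ion. Here, at most 240/24 = 10 µM is bound from the 30 µM supplied, leaving 20 µM. Manganese therefore remains plentiful, and the ordinary comparison stands.

Calculate relative growth as OD(dose)/OD(0) for each strain and medium, then compare IC50 values from converged fits. The mutant's shift supports impaired zinc uptake. Since this assay's results vary across labs, check by complementation.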